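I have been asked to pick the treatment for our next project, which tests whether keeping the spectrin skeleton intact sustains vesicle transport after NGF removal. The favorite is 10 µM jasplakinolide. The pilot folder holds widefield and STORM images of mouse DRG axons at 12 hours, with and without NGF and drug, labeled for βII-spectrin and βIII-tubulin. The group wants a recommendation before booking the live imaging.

The transport experiment assumes that treated axons have a skeleton all along their length, so I need to establish that first. NGF removal alone should leave spectrin present but disorganized. At 10 µM, jasplakinolide should keep most of it ordered while leaving some stretches bare. If I approved it on sharp rings alone, we could end up tracking vesicles through supposedly protected regions that lack spectrin.

I will pick single distal axons in the tubulin channel. Proximal ones seem weakly periodic even in health, though the evidence is slim and I should check our untreated cultures. Each condition then gets two scores. Occupancy is spectrin-positive centerline length divided by total tubulin centerline length. Order is the STORM autocorrelation near 190 nm minus that near 95 nm, calculated with and without empty segments.

The drug-treated cultures that kept NGF will show how much coverage the compound costs us. If that loss is appreciable, I will recommend a titration against both scores. Although 1 µM can block c-Jun phosphorylation after withdrawal, I cannot assume that it avoids gaps.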